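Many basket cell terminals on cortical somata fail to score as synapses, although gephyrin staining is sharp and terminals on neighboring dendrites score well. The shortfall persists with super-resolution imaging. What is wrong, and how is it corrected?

The likeliest problem is that the scoring rule requires gephyrin, which is an imperfect marker of perisomatic synapses. Inhibitory synapses vary in how much they contain, and some GABA-A receptor clusters persist with little or none. A working basket synapse can therefore fail the test. Good dendritic scoring argues against general staining failure, and persistence at super-resolution argues against optical blur.

The correction is to use another postsynaptic marker, preferably the GABA-A receptor γ2 subunit or neuroligin-2. The α1 subunit also suits PV basket synapses. Identify terminals with VGAT plus synaptotagmin-2 or PV, or CB1 for CCK baskets, and outline the cell with a fill or membrane marker such as Kv2.1. Receptor epitopes are sensitive to fixation, so start with a postfix of one to two hours at most, and try citrate or brief pepsin retrieval on tissue that is already heavily fixed. Apply the same definition to somata and dendrites.

Two other causes are worth checking. The analysis may be rejecting gephyrin that is present, because a large bouton's center can lie beyond the distance cutoff, or because somatic background hides small clusters. Measuring from the bouton edge and subtracting local background addresses these. Also, some terminals touching a soma actually synapse on a neighboring structure, and are correctly excluded.

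To tell these apart, stain gephyrin and γ2 together and inspect about 50 failed terminals, near the section surface and around the cell's equator, where synapses are seen side on. Receptor without gephyrin confirms the marker problem. Visible gephyrin beneath the terminal implicates the analysis. A cluster facing away from the soma indicates another target. Run any revised rule on images with one channel displaced along the membrane as well, since crowded terminals readily produce chance pairs.

If many terminals remain unexplained, look for bassoon facing the soma, or settle a small sample by serial electron microscopy. Meanwhile, report perisomatic terminal counts and the gephyrin-positive fraction separately.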